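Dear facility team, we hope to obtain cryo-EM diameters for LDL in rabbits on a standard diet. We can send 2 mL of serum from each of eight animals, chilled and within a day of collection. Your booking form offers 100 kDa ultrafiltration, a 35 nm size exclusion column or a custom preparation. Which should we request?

Your target is small and sits among far more numerous, smaller neighbours. Because the microscope sees through the entire film at once, such neighbours merge into a grain that only bigger particles rise above.

Serum proteins would probably do this to rabbit LDL, leaving you with too few measurements, skewed upward.

With human plasma, washed 100 kDa retentate shows VLDL and occasional small vesicles, but protein keeps LDL putative. The 35 nm column clears the view and depletes LDL. Serum lacks fibrinogen but still has albumin and immunoglobulins, so we suspect the same trouble.

Please request a custom pilot using density ultracentrifugation. If you'd like to test the filter too, we'll image equal amounts of purified LDL in buffer and in your retentate. We would use the filter only if the added particles were equally distinct in both.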